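**Scoring tracts at a turn**

An undemanding test cannot separate weak from strong. Proteins attached to membrane rafts, for example, withstand cold detergent whether their attachment is firm or feeble, so a mutation that loosens them goes unnoticed. At around 20°C, the feeble attachment can give way while the firm one holds.

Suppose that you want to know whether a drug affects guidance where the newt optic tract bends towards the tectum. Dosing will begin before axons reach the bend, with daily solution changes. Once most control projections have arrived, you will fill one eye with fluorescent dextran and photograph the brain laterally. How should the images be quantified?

Many fibres share one label, so any score that a few can satisfy may overlook the failure of the others. Reaching the tectum resembles surviving cold detergent, and could make an active drug look inert. Here the fix lies in the measurement, with conditions unchanged. In Xenopus, many axons can stall while the remainder preserve the tract's angle and length. Check for this in newts as follows.

1. In controls, confirm that the bundle is unbranched, and define the turn, edges and search limit.
2. Blind the images, and divide the greatest width beyond the turn by the width at it, whether or not the target is innervated.
3. Score zero if nothing passes. List tracts that fall short of the turn separately.
4. Compare with siblings. Where ratios drop, examine both widths and look for endings at the turn.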